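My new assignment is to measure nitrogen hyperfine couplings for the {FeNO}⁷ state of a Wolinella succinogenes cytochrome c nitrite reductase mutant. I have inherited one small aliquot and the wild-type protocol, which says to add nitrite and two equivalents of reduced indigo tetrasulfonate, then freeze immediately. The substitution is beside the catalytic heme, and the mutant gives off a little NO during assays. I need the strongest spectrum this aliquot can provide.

That protocol works because wild type makes a stable nitrosyl within seconds. Mine releases NO, so it will spend its few electrons refilling the site, and I could lose over half my signal. Cutting nitrite might save electrons, but that is untested, and a raised Km would slow formation. Flooding the reduced sample with NO should keep the site close to full.

I also can't freeze immediately. If formation has a half-life of half an hour, perhaps set by proximal ligand loss, even 90 minutes completes only seven eighths of it.

So I'll give 60 µM enzyme 30 minutes with 2 mM nitrite and 120 µM dye in anaerobic pH 7 HEPES. Then I'll add a thirtyfold excess of diethylamine NONOate from alkaline stock, seal the tube, and allow another hour before freezing.

That schedule is a guess for this mutant, so I'll first find the heme absorbance plateau using 10 µM protein at the same ratios. I'll also freeze a little before adding donor, because a shift between five- and six-coordinate forms would affect my fitting.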